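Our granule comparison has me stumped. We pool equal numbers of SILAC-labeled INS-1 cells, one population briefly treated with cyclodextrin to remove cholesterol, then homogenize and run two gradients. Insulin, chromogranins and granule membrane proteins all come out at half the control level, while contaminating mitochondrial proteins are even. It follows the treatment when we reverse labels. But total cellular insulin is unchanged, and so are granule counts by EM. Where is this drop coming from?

Most likely, the treated granules are being lost from the fraction you collect. Pooling cells equalizes handling, but each granule keeps its own physical properties, so one population can be lost preferentially even in a shared tube. Unchanged insulin and EM counts argue against secretion, while the even mitochondria and label reversal argue against mixing or labeling errors.

My first bet is a density shift. Granule membranes are rich in cholesterol, and removing it could change their buoyancy or water content. With narrow cuts on two successive gradients, a modest shift could cost you half. Next is rupture during homogenization, which releases cargo and leaves membranes that band elsewhere. Third is loss to the first low-speed pellet, through aggregation or attachment to plasma membrane.

To distinguish these, process treated and control cells separately and measure insulin by ELISA in the homogenate, low-speed pellet and every fraction of both gradients, as a percentage of input. Also pellet the granules from an aliquot of postnuclear supernatant to measure free insulin. Extract with acid ethanol so that crystalline cores are counted, record refractive indices, and blot for a membrane marker such as phogrin. If you saved the SILAC side fractions, run those first, since the missing material should show an excess of the treated label.

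If insulin and phogrin move together, widen the collection window or use a step gradient that captures both populations. If they separate or free insulin rises, use fewer homogenization strokes and iso-osmotic iodixanol. If both are in the first pellet, wash it gently and combine the supernatants. Cholesterol-loaded cyclodextrin is a useful control for whether the effect really depends on cholesterol removal.

Should recovery stay unequal, immunoisolate granules with an antibody against a cytosolic membrane epitope, or purify the populations separately and mix equal amounts of granules. Insulin is a plausible measure for matching, but check that several granule membrane proteins come out near 1:1 before normalizing. Handling errors are then no longer shared, so trust small changes only if they recur in independent preparations.

You can normalize your existing data to the median of established granule proteins and look for departures from it, but don't count on that rescuing them. Doubling every ratio also makes unchanged background, like your mitochondria, look enriched. Treat any hits as provisional and confirm them by imaging intact cells, because the half you recovered may be a distinct subpopulation, however you mix.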